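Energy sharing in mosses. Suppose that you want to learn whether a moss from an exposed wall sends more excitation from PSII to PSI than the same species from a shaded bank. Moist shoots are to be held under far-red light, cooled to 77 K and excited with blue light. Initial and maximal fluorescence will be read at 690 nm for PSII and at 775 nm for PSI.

The 775 nm setting deserves attention. In State 1 leaves, Fv/Fm is smallest near 750 nm, and longer wavelengths give greater apparent spillover. Moss needs its own check, so scan 730–780 nm and try the minimum for PSI, also reporting 775 nm if it reads higher.

With R = Fv/Fm, spillover is [R(λ)/R690 − γ]/(1 − γ), where γ is the fraction of Fm emitted directly by PSII. Tabulate it for γ = 0–0.20, a working range borrowed from leaves at 760 nm. Accept a habitat effect only if it persists when the two populations take different γ values.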